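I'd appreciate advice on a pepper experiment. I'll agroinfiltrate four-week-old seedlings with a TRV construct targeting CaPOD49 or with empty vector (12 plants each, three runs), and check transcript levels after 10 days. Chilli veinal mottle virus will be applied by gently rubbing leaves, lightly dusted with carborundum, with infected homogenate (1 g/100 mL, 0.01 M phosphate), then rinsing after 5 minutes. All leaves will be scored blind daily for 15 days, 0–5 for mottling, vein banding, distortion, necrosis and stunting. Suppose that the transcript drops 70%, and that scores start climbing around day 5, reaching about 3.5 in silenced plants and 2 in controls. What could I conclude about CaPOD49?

Let's ask what our score responds to. It records visible damage from any cause, so rubbing injury could count. But that appears within a day or two, stays on the rubbed leaves and should affect both groups alike. To explain a 1.5-point gap, it would have to be severe, selective and delayed. Gentle rubbing is unlikely to do that, and a climb from day 5 fits viral spread, especially if new leaves show vein banding.

TRV can itself cause mottling and stunting, but both groups carry it. Empty vector is often the more symptomatic form, which would tend to shrink our gap. If CaPOD49 did nothing, we would expect similar curves, or slightly worse controls.

Could silencing a peroxidase cause necrosis or stunting by itself? We have no unchallenged silenced group, and silencing may still be deepening, so this isn't excluded. However, it would need to produce substantial damage that happens to follow the viral time course. That is less likely than worsened disease, and buffer-rubbed plants carrying each construct would settle it cheaply.

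So we can reasonably conclude that CaPOD49 helps limit the severity of chilli veinal mottle disease, since a 70% knockdown worsens symptoms. That attribution assumes our fragment is specific within the large peroxidase family, which a second, non-overlapping fragment would confirm. The scores don't tell us whether the gene restricts the virus or helps the plant tolerate it. For that, we should measure viral RNA or coat protein in upper, unrubbed leaves.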